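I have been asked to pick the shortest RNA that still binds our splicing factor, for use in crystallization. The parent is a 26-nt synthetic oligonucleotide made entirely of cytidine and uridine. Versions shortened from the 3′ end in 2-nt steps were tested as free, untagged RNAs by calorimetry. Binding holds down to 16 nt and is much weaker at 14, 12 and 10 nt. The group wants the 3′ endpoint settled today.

These RNAs contain only pyrimidines, so they cannot form ordinary stems. That matters because I would distrust three consecutive failures in a structured RNA. There, the remains of a dispensable hairpin can mispair with the core, and cutting past the whole hairpin can bring activity back. Here I have no hairpin to leave half removed, and no vector sequence for a new end to pair with. I can read the series as usual. I will set the 3′ endpoint at nucleotide 16, since that gives the shortest RNA that binds well.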